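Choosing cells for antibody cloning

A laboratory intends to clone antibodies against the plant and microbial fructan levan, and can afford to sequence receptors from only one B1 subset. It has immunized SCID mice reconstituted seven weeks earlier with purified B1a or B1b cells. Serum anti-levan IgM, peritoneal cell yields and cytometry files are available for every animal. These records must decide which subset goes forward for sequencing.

Base the choice on the cells recovered. Hosts given B1a cells may accumulate B1b cells, so group averages, even divided by total B cells, can send sequencing toward the weaker responder.

For each host, divide a CD5-independent B1 gate into CD5-positive and CD5-negative populations. Calculate each number as viable lavage cells × fraction of viable cells. Graph anti-levan IgM against both numbers separately. Provisionally favor the subset that tracks titer within groups more closely than total B1 number does. Published experience of this drift is inconsistent, so verify it locally before committing funds.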